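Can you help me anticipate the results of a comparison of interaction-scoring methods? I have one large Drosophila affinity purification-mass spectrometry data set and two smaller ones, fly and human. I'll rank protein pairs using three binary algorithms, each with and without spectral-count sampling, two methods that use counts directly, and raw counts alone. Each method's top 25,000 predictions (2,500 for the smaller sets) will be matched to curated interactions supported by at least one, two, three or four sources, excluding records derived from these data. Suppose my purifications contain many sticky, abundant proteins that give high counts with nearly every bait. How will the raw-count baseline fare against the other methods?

A raw-count ranking rewards the amount of protein recovered, without asking whether recovery is specific to the bait. A sticky, abundant protein therefore generates a high-scoring pair with nearly every bait. As a rough illustration, 50 such proteins across 500 baits could fill 25,000 places, and across 50 baits could fill 2,500. Co-occurrence methods discount these proteins because their presence is expected by chance, and count-based methods generally compare each observation with a background across purifications. Sampling retains high-count contaminants almost every time, but the subsequent scoring still discounts them.

One possible distortion is the fixed cutoff, since methods can change order at different list depths. To rescue the baseline, however, its poor performance would have to be peculiar to the chosen depth. Here the contaminants occupy the very top of its list, so a shorter list would not help, while a much longer one would mainly bring all methods towards the same background. The cutoff might reorder close competitors, which a plot of recovery against rank would reveal, but it is unlikely to reverse this gap.

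Another possibility is that the reference favours abundant proteins. Ribosomal proteins and chaperones have many curated interactions, and some contaminant pairs recur in other data sets, so excluding records from these data does not remove all such credit. That will earn the baseline some matches, especially at the one-source threshold. To close the gap, though, arbitrary pairings with sticky proteins would have to be curated about as often as specific complex partners, which is unlikely.

The raw-count baseline should finish last or near last in all three data sets, recovering fewer curated interactions than the binary, sampled and direct-count methods. It may still beat random ranking because true partners also give high counts. Its disadvantage should persist across the evidence thresholds, although it will be less clearly resolved in the smaller sets at three or four sources, where few reference pairs remain.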